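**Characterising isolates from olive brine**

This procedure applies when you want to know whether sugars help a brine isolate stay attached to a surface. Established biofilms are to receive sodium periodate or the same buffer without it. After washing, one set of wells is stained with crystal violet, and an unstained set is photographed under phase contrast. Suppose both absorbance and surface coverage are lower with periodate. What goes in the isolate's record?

1. **Check the direction against the buffer wells.** Subtract the blank first, so that background is excluded. Interpretation becomes troublesome when periodate deepens the stain, as it does in two-day-old *Tetragenococcus halophilus* biofilms grown in 6% salt. Such a rise alone establishes neither more biofilm nor a lack of sugars. Here the signal falls, so that difficulty does not apply.

2. **Write down what the controls received.** They had the same buffer, which lets you attribute the difference to periodate.

3. **Set the coverage beside the absorbance.** Crystal violet reflects both the material remaining and its capacity to take up dye. The unstained images are independent of that capacity, and they too show less on the surface.

4. **File the images with the plate readings.** Their agreement is the evidence that a later user of the isolate will need.

5. **Make the standard interpretation.** Enter in the record that periodate leaves less attached biofilm, supporting a contribution from sugars.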